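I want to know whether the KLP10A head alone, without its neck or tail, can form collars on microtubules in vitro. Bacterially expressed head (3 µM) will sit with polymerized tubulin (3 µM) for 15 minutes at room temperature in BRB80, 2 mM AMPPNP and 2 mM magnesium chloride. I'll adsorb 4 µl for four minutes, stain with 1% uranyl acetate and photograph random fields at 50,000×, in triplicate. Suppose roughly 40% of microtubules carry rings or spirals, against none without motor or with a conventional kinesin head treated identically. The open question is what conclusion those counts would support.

Collars appear on roughly 40% of microtubules with KLP10A and on none without motor, so neither the tubulin nor the staining produces them unaided. AMPPNP holds the head in a tightly bound, ATP-like state, which could preserve structures that would be fleeting or absent during ATP turnover. That would matter for a claim about cycling motors, but my question is whether the head is capable of building collars at all. The conventional kinesin also binds tightly in AMPPNP and makes none, so merely locking a motor onto tubulin is not enough.

The counts would show that the KLP10A head, without neck or tail, is sufficient to form rings and spirals on microtubules in vitro with AMPPNP.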